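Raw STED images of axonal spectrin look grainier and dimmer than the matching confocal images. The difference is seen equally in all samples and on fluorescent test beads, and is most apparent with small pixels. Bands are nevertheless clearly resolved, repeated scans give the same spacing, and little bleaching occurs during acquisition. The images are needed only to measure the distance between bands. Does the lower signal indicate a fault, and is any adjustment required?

No, this is normal, and no adjustment is required. STED gains resolution by suppressing fluorescence around the edge of the excitation spot, so fewer molecules contribute to each measurement. Fewer photons mean more visible shot noise, and small pixels make this more obvious when the same scan time is divided among more of them. Seeing it on beads as well fits that explanation.

Clearly resolved bands, repeatable spacing and little bleaching mean the images are already good enough. Keep the settings consistent across samples, with pixels of around 20 to 30 nm for the expected period of about 190 nm.

To measure spacing, draw a line along a straight stretch of axon covering about ten bands, and widen it to average across the axon, which removes much of the noise. Take the position of the first autocorrelation peak after zero, or divide the distance between the first and last bands by the number of intervals. Use the raw data for this and keep smoothing for display.

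If a future sample is too dim for you to locate the bands, accumulate two to four line scans or lengthen the dwell time, at the cost of some bleaching. Slightly reducing the depletion power also recovers signal if you have resolution to spare.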